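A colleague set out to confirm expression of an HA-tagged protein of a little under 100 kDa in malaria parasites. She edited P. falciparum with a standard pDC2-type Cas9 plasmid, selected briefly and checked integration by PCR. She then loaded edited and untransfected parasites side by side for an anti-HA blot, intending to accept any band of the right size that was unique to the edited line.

That criterion could be met without any target expression. Such plasmids commonly encode 3xHA-Cas9, which can remain after selection and appear near 168 kDa, with a suspected breakdown product near 95 kDa. Untransfected parasites lack both.

She should check her map and, if Cas9 carries HA, repeat the blot with stage-matched parasites expressing it as their sole HA protein, confirming their 168 kDa band. Only a well-separated band absent from both controls should be credited to her target. Otherwise, she needs a target-specific antibody, another tag or a demonstrably Cas9-free clone.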